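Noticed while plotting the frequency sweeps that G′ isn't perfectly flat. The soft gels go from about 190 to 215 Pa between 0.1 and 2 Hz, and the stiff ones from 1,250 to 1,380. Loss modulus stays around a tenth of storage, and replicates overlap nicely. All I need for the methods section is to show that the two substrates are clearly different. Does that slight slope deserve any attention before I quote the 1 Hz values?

No, that slope is normal, and you can quote the 1 Hz values. A rise of 10 to 13% over a twentyfold frequency range is consistent with a mostly elastic gel whose loss modulus is about a tenth of its storage modulus. Your substrates differ about 6.5-fold at both ends of the sweep, so the choice of frequency does not affect the comparison.

Report G′ at 1 Hz as mean ± SD, with the number of independent gels, strain amplitude and temperature. You could add: "Both substrates were predominantly elastic (tan δ ≈ 0.1), with G′ varying by less than 15% between 0.1 and 2 Hz."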